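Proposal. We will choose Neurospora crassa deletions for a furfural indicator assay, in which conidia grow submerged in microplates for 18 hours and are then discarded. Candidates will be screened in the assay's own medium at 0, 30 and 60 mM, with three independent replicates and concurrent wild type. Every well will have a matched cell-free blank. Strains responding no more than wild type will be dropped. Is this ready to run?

Review. Absorbance from the medium or furfural could distort the readings, but the matched blanks allow for it.

I paused over rejecting strains on one short test, since that can hide weaknesses expressed elsewhere. Neurospora deletions can be furfural-sensitive on agar and indistinguishable from wild type in wells, for reasons not yet known. That causes a loss when surface growth, or a full inventory of tolerance genes, matters. Your indicator uses only 18 hours of submerged growth, so a strain that responds solely on agar would be useless to you.

Run it as written. Read every 15 minutes, score added lag and endpoint inhibition separately, and set cutoffs from wild-type variation. Keep the strains that respond reproducibly more strongly, and drop the rest.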